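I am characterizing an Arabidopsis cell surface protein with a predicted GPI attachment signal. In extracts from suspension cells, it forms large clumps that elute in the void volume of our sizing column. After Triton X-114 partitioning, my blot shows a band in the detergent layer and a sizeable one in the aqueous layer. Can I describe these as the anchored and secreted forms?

Not yet, because clumped protein can stay aqueous while anchored, probably with its lipid buried. Treat the whole extract with 3 M guanidine hydrochloride for 45 minutes before any partitioning. Dilute to about 0.5 M with Triton X-114 buffer and separate. That much guanidine can still block the anchor-cleaving phospholipase PIPLC, so remove the aqueous layer and dilute the detergent layer twelvefold. Incubate with and without PIPLC, repartition, and look for enzyme-dependent loss from detergent. Support comes only from prion mutants, so check that a known anchored plant protein shifts too.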